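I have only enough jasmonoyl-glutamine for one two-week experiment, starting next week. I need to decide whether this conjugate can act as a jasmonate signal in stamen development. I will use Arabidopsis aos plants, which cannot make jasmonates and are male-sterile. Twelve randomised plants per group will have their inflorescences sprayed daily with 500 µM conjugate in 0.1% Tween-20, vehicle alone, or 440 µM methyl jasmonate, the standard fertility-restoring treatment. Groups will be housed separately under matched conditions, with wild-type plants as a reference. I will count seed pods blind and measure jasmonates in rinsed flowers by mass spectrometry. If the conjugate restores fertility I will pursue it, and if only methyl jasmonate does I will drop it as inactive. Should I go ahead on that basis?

Dropping the conjugate after a negative result only makes sense if it reached the stamens. Does success with methyl jasmonate show that it would? Methyl jasmonate is an uncharged, fairly lipophilic, volatile ester, so it crosses cuticle and can reach closed buds as vapour. Jasmonoyl-glutamine is nonvolatile, with a polar side chain and a free carboxyl group that is largely ionised at tissue pH. The responsive stamens are enclosed by sepals, and Tween improves wetting without guaranteeing entry. Similar spray concentrations could therefore give very different internal doses, leaving an active compound looking inert.

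Would mass spectrometry catch that? Only partly, because conjugate lodged in cuticle or trapped between sepals can survive rinsing. A whole-flower signal would not show that any reached the anthers or filaments. What I need is a known active compound facing a similar barrier. Jasmonoyl-isoleucine is also a nonvolatile, acidic conjugate, and including it uses none of the scarce material. It is more lipophilic, so its success would be imperfect reassurance, but its failure would show that this spray cannot be trusted to reject a conjugate.

Could a positive result mislead? These plants can still convert released jasmonic acid into jasmonoyl-isoleucine, so rescue might reflect hydrolysis. The planned measurements should flag that, and it would still justify following up. Could methyl jasmonate vapour rescue the other groups? Separate housing addresses that, and the vehicle group would reveal it. Is the experiment too short or small? Responsive buds open within a few days and pods elongate soon afterwards, so two weeks with twelve plants should expose useful rescue against a sterile background.

Run it next week, but add a separately housed group sprayed with 500 µM jasmonoyl-isoleucine in the same vehicle. I consider poor delivery a substantial risk, though far from certain. Set the glutamine conjugate aside only if it fails while that control restores fertility. If methyl jasmonate alone works, the question of its activity remains open.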